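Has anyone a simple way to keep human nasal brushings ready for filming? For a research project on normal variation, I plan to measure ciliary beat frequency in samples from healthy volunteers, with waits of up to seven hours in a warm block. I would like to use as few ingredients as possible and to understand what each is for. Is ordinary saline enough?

I wouldn't rely on it. Mouse trachea stops beating within six hours in warm saline. In 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, it maintains frequency for twelve hours, similarly to complete medium. That evidence is preliminary and doesn't cover human cells, so treat this as your first candidate. Collect into it, keep it still at 37.5 °C, film in about 100 µL, and match waiting times, since mouse cilia speed up over hours.

As for why, potassium demonstrably keeps the mouse cells beating, and glucose prevents later slowing. Fuel is the likely role of glucose, but that hasn't been established, and you would include it either way. Whether tissue supplies its own calcium, magnesium and buffer is unsettled. That does matter, because a sparse, washed brushing might supply too little.

Divide several samples between the recipe and L-15 with 10% fetal bovine serum. Compare frequency, beating cells and bead flow initially and at seven hours. This reveals big deficits without identifying their cause. Adopt the recipe if both stay healthy and agree, and use complete medium if it consistently trails.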